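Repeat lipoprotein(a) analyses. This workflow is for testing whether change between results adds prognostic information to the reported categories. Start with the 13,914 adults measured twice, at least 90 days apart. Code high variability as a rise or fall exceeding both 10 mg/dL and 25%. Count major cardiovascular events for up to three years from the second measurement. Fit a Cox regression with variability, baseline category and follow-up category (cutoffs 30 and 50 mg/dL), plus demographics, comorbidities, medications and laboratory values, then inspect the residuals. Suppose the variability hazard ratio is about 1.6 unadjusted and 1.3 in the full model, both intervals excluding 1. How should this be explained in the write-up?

I start with the fact that all three lipoprotein(a) terms come from the same two measurements. Cox regression does not require independent predictors, only that each retains some variation given the others. With continuous baseline, follow-up and signed difference, one term would be redundant. Here, a change from 60 to 90 mg/dL is flagged while 60 to 65 is not, despite identical categories, and 28 to 32 crosses a boundary without being flagged. There is therefore separate information to estimate. Serious collinearity would mainly widen the interval, which still excludes 1. Nor is this overadjustment, since the question is precisely what change adds to those categories.

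Category adjustment works best when risk is fairly uniform within each band, and I am less sure of that for lipoprotein(a), which is strongly skewed. The 10 mg/dL requirement favors higher values within the lowest band, and the top band is open-ended. The flag could thus carry some information about level. But the risk gradient is shallow, roughly a few percent per 10 mg/dL, so explaining all of 1.3 would require a within-category gap of many tens of mg/dL. That is impossible in the lower bands and unlikely overall, especially as the 25% requirement works against flagging very high values. A spline model of the concentrations would address that further question, without altering the comparison with reported categories.

I would write: "High variability was associated with major cardiovascular events (unadjusted hazard ratio about 1.6). After adjustment for both lipoprotein(a) categories and clinical covariates, the association weakened but persisted (about 1.3), indicating prognostic information beyond the reported categories." I would give both intervals and explain the attenuation as consistent with risk shared with the adjustment variables. I would stop short of claiming causation, independence from exact concentration, or improved clinical prediction.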